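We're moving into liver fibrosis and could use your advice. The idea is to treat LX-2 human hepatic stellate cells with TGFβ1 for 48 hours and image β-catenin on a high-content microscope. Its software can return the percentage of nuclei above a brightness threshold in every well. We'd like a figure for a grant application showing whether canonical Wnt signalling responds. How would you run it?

A quick count of bright nuclei could label cells Wnt-active when they have only gained β-catenin everywhere. That happens in CCD-18Co intestinal fibroblasts, where TGFβ elevates nuclear and cytoplasmic protein without canonical transcription. The outcome differs between labs and can't be assumed for LX-2, so check it directly.

Have the software find nuclei from DAPI and cell borders from a whole-cell stain. Export nuclear and cytoplasmic means, remove their respective secondary-only backgrounds, and divide nuclear by cytoplasmic. Unlike a threshold, this ratio is unaffected by proportional brightening. Plot it with both intensities against vehicle from the same run.

Give the figure an AXIN2 qPCR panel covering 6 and 48 hours. Show that the assays work by raising AXIN2 with 5 µM CHIR-99021 in matched serum, and raising the ratio with APC siRNA relative to a non-targeting control. Sort out any failure before interpreting a negative.

Should TGFβ increase AXIN2, confirm with a TOP/FOP reporter and propose activation, even with a flat ratio. Should nuclei brighten with neither measure increasing, describe it in the grant as accumulation without detectable canonical activation.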